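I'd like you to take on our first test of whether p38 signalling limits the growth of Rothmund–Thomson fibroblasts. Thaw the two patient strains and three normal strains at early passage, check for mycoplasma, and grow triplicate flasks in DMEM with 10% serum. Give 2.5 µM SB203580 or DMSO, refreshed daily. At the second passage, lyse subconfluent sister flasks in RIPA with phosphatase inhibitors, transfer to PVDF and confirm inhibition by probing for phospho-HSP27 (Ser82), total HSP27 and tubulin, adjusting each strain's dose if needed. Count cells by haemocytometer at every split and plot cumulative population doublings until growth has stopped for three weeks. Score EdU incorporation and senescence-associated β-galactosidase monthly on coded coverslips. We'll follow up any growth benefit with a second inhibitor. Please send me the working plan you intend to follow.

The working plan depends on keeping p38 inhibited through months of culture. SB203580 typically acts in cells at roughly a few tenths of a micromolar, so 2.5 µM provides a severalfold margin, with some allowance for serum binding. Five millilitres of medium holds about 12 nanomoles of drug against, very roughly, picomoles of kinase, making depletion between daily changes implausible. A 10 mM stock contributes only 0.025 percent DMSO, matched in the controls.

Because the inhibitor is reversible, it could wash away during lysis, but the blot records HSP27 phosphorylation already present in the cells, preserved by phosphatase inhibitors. Does that phosphorylation depend on p38 in every strain, though? The pathway runs from p38 through MK2 to HSP27, and other kinases can also act on Ser82. The band reports inhibition only where MK2 supplies most of the signal.

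Which cells meet that condition cannot be worked out from the pathway, and has to be determined by experiment. In normal fibroblasts the band falls under SB203580, and it may also serve in brief stimulation assays. In young, cycling Rothmund–Thomson fibroblasts grown continuously in the drug, it can remain strong even though MK2 activation is lost. The evidence covers few strains and the cause is unknown, but those are the conditions planned here. Success in the three normal strains would not validate the marker in the patients, and raising their dose to chase it would risk off-target effects on growth.

The working plan therefore changes the confirmation. Paired DMSO and drug lysates from all five strains will be blotted at the second passage for total MK2, resolving 45–50 kDa well and using a loading control clear of that region, such as GAPDH. Loss of the upper band of the DMSO doublet will count as inhibition, and the dose will then stay at 2.5 µM even if phospho-HSP27 persists. Growth curves, monthly staining and the second inhibitor will follow as proposed.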